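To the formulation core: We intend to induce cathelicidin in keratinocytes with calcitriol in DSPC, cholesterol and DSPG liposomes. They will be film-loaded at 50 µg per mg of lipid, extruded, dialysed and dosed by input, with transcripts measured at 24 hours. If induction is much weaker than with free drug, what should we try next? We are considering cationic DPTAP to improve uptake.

Improving uptake presumes that the particles are full, yet nothing in your workflow looks inside them. A vehicle can come through purification intact while its payload is washed away, and the resulting weak response resembles poor entry into cells. You could spend weeks tuning the surface of nearly empty vesicles.

That is what we would expect here. DSPC with cholesterol keeps only about 2% of calcitriol through extrusion and dialysis, with DPTAP just as with DSPG, so your doses would be overstated about fiftyfold. The orderly saturated chains probably shut the drug out.

Change the main phospholipid to unsaturated DOPC, preferably before the first run. Retention rises to about 60%, while size and zeta potential barely move. Send us aliquots from before extrusion and after dialysis for reversed-phase chromatography, then treat the keratinocytes according to the content that we measure.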